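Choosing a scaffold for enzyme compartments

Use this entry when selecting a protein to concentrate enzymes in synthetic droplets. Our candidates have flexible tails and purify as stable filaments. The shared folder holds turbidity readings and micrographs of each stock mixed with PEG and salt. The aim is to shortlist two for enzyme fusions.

1. Retest candidates that aggregated, because filaments can clump even when their subunits could condense.
2. Find the lowest urea concentration that dissociates filaments (light scattering) but spares the core (circular dichroism), since excess weakens condensation. If none exists, stop.
3. Premix protein with urea before adding PEG and salt, so that crowding acts on free subunits.
4. Maintain that concentration, perhaps 3 M, in the final sample to prevent reassembly, and image for droplets.
5. Before shortlisting, check that an assembly-defective mutant condenses without urea, to exclude denaturation as the cause.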